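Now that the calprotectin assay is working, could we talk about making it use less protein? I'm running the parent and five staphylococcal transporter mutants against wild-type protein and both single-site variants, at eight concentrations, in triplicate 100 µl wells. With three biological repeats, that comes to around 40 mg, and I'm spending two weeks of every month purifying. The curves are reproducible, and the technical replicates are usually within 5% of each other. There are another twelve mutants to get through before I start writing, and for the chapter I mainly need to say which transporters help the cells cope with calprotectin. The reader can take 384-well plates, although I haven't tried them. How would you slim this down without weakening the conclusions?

Screen the remaining twelve against wild-type calprotectin only, at four concentrations in duplicate, and keep all three biological repeats. That answers which transporters matter, and with 5% agreement the third technical well adds little. Including the parent, this comes to 312 wells and roughly 10 mg at your current average dose, compared with nearly 90 mg for the full design.

Choose doses from your existing curves that inhibit the parent by about 10, 30, 50 and 75%. First reanalyze your five mutants using only those doses and two wells, to check that you reach the same conclusions. Normalize each strain to its own protein-free control, and put the parent and a known sensitive mutant on every plate.

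Save the single-site variants for hits, at the two most informative doses, which costs under 1 mg per strain. Don't count a defect seen only with the zinc-only variant as a hit: the metals it leaves free may hinder zinc uptake through Cnt, so an adcA mutant can fall behind there yet cope with wild-type protein. Run full curves only for borderline mutants or where you want to quote an IC50.

I'd stay with 96-well plates. Using 40 µl in 384 wells would save about another 6 mg, but aeration and evaporation change, and revalidating could eat much of that. It becomes worthwhile if dozens more strains are coming.

About 20 mg should cover the screen and follow-up, so pool that much, check its activity once and freeze single-use aliquots.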